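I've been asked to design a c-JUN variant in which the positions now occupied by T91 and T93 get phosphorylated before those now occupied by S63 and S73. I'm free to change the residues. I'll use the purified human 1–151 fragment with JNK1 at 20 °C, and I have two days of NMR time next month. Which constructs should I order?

My best candidate puts the S63/S73 segment, with its flanks, in the distant slot and the T91/T93 segment in the near one. That makes the distant pair faster, although S63 slows slightly. Both segments must remain downstream of the D-motif, because upstream sites are strongly suppressed.

I won't rely on moving the motif toward the threonines, which doesn't accelerate them. Exchanging only the acceptors won't do either, since it gives a mixed order with a threonine fastest. Not every lab sees the same balance of sequence and position, so I'll record time courses for wild type and the swap together.

Why does the serine segment win from farther away? Over these downstream spacings, local sequence sets the order and distance contributes little. JNK1 seems to favor serine, and the flanks probably contribute too, given that serine isn't always faster.

I'll order those two constructs. If the distant pair leads in the swap, I'll keep it. If the near pair still leads, I'll work on spacing, and if they overlap, I'll vary segments and spacing together.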